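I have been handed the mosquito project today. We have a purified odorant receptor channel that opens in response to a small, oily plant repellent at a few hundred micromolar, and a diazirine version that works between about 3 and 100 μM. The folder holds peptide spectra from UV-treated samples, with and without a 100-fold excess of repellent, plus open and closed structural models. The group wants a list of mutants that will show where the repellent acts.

My first instinct is to keep whatever the repellent competes away, but can something this weak compete? At equilibrium, the labeling that survives is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and repellent and the K values are their dissociation constants. If I suppose Kp is 2 μM and KL is 500 μM, then 10 μM probe against 1 mM repellent leaves 6/8 of the signal at a perfectly real site. The two might also share a cavity. So protection will promote a site, and its absence will mean unresolved.

I will start by listing all confident adducts and marking stretches without coverage as untested. For each peptide, I need labeled peak area over labeled plus unlabeled area.

The main missing experiment is a titration at 3, 10, 30 and 100 μM probe. I am looking for early labeling that levels off, since a straight line suggests weak or nonspecific binding. Height depends on local chemistry, so I will compare shapes. Then I will replicate the competition at 3 μM and retry stubborn sites at the lowest concentration I can measure.

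Protected sites that label at low concentration go first. Reproducible, unprotected ones that label there go second, and advance if a structure, simulation or functional result supports a pocket. Nonsaturating sites and those appearing only at high concentration go last. Any site drops if the response survives deletion of its domain.

Next I will dock both compounds in the open model, remembering that the repellent may sit one or two helical turns, about 5–11 Å, from the adduct. I will mutate the pocket lining and record baseline currents and repellent responses. Leftover activation sends me back to tier two.

Evidence for missed sites comes from just one protein, and some of my unresolved sites will be spurious. I should check that my ranking retains any independently known pocket.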